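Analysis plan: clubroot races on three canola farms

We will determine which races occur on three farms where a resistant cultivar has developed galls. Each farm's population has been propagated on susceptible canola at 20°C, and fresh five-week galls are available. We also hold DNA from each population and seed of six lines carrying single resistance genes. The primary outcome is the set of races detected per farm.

We will derive ten isolates per farm, each from all the spores of one intact host cell washed free of loose spores. Bulk inoculum can conceal races, and single spores rarely establish, whereas whole-cell inocula usually infect and yield nearly pure isolates.

Parents and isolates will be sequenced to at least 40× with identical filters (depth at least 10, minor-allele frequency at least 5% for mixed calls). Heterogeneity will equal mixed SNPs divided by all called SNPs. Isolates scoring about 1% or less will enter race testing, and the others will be re-isolated.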